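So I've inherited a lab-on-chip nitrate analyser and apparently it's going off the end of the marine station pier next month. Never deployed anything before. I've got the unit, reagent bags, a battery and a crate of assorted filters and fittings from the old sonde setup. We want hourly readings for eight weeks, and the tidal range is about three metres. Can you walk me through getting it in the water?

I'd hang it in a fixed frame you can recover from the deck. Arrange pier permission and a helper now.

1. Check reagent shelf life, waste capacity and battery against 1,344 samples plus calibrations, with 30% spare.
2. Fit the manual's specified inlet filter, typically 0.45 µm, as the sonde's may not suit. Keep tubing short. Use a plastic holder and guard, with no copper, brass or copper paint near the inlet. Leached copper can suppress the colour reaction, giving low readings while onboard standards look fine.
3. Prime out bubbles, set the clock to UTC, and run a known standard hourly for 48 hours on battery.
4. Mount it a metre below lowest spring tide and well off the bottom, inlet facing down, with a safety line. If that's too shallow, use a pontoon.
5. Visit weekly to check the filter and data, and collect a bottle at the inlet during a reading. Filter and freeze it for comparison.

Before lowering, confirm every bag clamp is open, including the waste.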